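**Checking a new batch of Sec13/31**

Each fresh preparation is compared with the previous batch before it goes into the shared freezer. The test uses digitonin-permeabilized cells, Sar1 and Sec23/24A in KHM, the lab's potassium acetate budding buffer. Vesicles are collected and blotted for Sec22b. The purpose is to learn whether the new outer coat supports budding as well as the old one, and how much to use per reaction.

Run this check in KHM as usual. Acetate needs replacing with chloride when an experiment probes the Sec24 B site, because it binds the arginines that recognize export-signal carboxylates and weak ligands such as 4-PBA. Here the readout is Sec22b, which Sec24A captures independently of that site, and acetate supports routine budding well.

1. Wash and resuspend one batch of permeabilized cells in KHM, so that all tubes share the same membranes.
2. Per 100 µL, combine cells containing 25 µg protein with 0.2 mM GTP, 1 mM ATP, an ATP-regenerating system, 2 µg Sar1 and 2 µg Sec23/24A. Holding these constant isolates the outer coat's contribution.
3. Titrate old and new Sec13/31 around 4 µg, since a single saturating dose could conceal low activity.
4. Include a tube without coat proteins to reveal background release.
5. Incubate for 10 minutes at 37°C, which limits contamination from post-ER membranes.
6. Blot for Sec22b to measure budding and ribophorin I to detect ER fragments. Accept the batch if it gives comparable coat-dependent release with little contamination.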